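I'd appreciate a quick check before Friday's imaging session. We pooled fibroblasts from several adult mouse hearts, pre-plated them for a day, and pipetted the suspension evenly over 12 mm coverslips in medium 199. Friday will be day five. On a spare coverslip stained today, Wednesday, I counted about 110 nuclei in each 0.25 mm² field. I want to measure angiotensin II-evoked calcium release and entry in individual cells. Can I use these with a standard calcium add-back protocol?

Yes, you can. These cells cause trouble when they grow sparsely on glass, where they become myofibroblast-like and can lose measurable entry by about day five. Your count works out to 440 cells/mm², comfortably above the approximate target of 300. Your even seeding has already provided enough neighbors, so there is no reason to replate. Proceed in the ordinary way.

1. Tomorrow, at least 24 hours before your session, switch from serum to medium containing 0.01% bovine serum albumin.
2. On Friday, load Fura-2 AM under your usual conditions. Wash, and allow time for the dye to de-esterify.
3. Mount a coverslip and pick a representative field. Put a small measurement region inside each cell, clear of its contacts with other cells.
4. Record a stable baseline, then change to Ca²⁺-free solution. Keep this interval short and identical between runs so that the stores do not run down unevenly.
5. Add 100 nM angiotensin II. You should see a brief peak as stored Ca²⁺ is released.
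6. When the signal has settled, return 2 mM Ca²⁺ with the agonist still present. Entry should appear as a lower, lasting elevation.
7. Subtract background at each wavelength and calculate the 340/380 ratio. Measure release from the baseline before the agonist, and entry from the level just before add-back.
8. Summarize by coverslip and repeat with independent isolations. The pooled hearts count as one biological preparation.

Include the routine α-smooth muscle actin stain on a parallel coverslip, which you can expect to be mostly negative. The density guideline has not been widely tested, so let that stain and the two phases in your first control recording confirm that the culture behaves normally. If you add treatment groups later, use coverslips of the same age with similar nuclear counts.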